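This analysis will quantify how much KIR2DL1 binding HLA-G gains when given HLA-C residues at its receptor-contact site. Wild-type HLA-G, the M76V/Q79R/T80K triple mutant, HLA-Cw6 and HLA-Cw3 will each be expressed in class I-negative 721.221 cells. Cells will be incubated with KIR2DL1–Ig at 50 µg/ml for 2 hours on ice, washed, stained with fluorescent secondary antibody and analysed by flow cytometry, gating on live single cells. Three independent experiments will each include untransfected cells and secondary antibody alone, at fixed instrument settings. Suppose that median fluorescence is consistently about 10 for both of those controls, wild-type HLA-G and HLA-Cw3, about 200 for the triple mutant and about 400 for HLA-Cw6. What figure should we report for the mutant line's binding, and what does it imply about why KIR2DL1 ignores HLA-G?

Let's imagine our conclusion proved wrong and ask what the controls missed. Untransfected cells and secondary alone establish background, while Cw6 and Cw3 show that the reagent has the right specificity. None tells us how much folded HLA-G is on the surface.

Could the substitutions have damaged the protein? Misfolding or poor export would ordinarily remove binding, and we have gained it. To explain our signal, damaged protein would have to create a new site for a receptor that recognises a folded surface. That is far less likely than the direct explanation, since we installed Val76, Arg79 and the Lys80 that governs KIR2DL1 specificity. Any partial damage would make us understate the gain.

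Could unequal expression mislead us instead? After subtracting background, we have 190 for the mutant and 390 for Cw6. A twofold expression difference between transfectants is quite plausible, so that ratio describes the cell lines and cannot give relative affinity. Explaining away the contrast with wild-type HLA-G is much harder. If we could detect roughly 10 units above background, that line would need around twentyfold less surface protein than the mutant. HLA-G normally expresses well in 721.221 cells, so this is unlikely, and parallel W6/32 staining would confirm expression and allow normalisation.

We should report a median fluorescence of about 200, or 190 above background, which is about 20 times background and roughly half the Cw6 line's signal under these conditions. We should not quote a fold increase in affinity over wild type, because its specific binding is undetectable. The result supports the reading that KIR2DL1 ignores HLA-G because it lacks the appropriate contact residues at 76, 79 and 80, with the rest of the molecule able to support binding. The three changes together are sufficient, although we cannot say that each is necessary.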